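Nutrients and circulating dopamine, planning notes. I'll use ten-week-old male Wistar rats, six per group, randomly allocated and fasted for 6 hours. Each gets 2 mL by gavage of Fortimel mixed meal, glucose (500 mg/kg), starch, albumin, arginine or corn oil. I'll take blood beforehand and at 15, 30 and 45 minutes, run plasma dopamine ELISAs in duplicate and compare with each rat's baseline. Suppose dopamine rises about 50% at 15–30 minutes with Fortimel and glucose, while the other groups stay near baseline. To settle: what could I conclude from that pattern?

Restraint, the gavage probe, gastric distension and repeated bleeding can all activate sympathetic nerves and alter plasma catecholamines, and comparison with baseline alone would not separate these effects from feeding. However, every group receives the same handling and the same 2 mL. To explain the pattern, the procedure would have to raise dopamine by half in two groups while doing almost nothing in four. The flat groups make that unlikely, even without a water control.

The solutions also act as osmotic loads. For a rat of roughly 300 g, the glucose dose is 150 mg in 2 mL, or about 0.4 M, and Fortimel is also likely to be hypertonic. The glucose is only modestly above plasma osmolality, though, and is soon diluted and absorbed. A purely osmotic rise of 50% is therefore less likely than a response to the sugar.

Absorbed nutrients could also affect the assay. Many dopamine ELISAs begin with boronate extraction, and boronate binds sugars as well as catechols. However, glucose binds much more weakly, rises by only a few millimolar and would, if anything, reduce dopamine recovery. It is a poor explanation for an increase.

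The pattern would thus support a real, nutrient-selective rise in circulating dopamine after oral glucose or a mixed meal, provided that the changes from baseline differ between groups. Glucose alone is sufficient, and rapidly available carbohydrate is the likeliest active component of Fortimel. The flat starch response is compatible with slower glucose release, which could be checked by measuring glucose in the same samples. The negative results apply only to these doses and the first 45 minutes. The experiment would not identify the tissue source or distinguish intestinal sensing from a response to blood glucose or insulin, and it would say nothing directly about brain dopamine, which does not readily cross the blood-brain barrier.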